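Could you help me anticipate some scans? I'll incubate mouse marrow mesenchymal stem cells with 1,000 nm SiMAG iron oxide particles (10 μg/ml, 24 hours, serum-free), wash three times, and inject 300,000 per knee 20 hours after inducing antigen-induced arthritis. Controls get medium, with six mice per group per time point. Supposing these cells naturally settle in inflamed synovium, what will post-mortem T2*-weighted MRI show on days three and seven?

Let's start with the iron budget. At 10 μg/ml, a flask holding 10 ml offers 100 μg of particles to perhaps a million cells. Micron-sized particles settle onto the monolayer and are readily taken up over 24 hours, so a rough loading of a few to twenty picograms of iron per cell is reasonable. With 300,000 cells, we inject roughly 1 to 6 μg into a joint only a few millimetres across. Even a tenth of that, concentrated in synovium, should give strong T2* contrast.

Could that load kill the cells or stop them dividing? Twenty picograms is small beside a cell mass of a few nanograms, and silica-coated iron oxide dissolves slowly. This is a modest labelling dose, and these cells generally tolerate a day without serum. We would need substantial death or impaired migration to change the picture, and neither is likely.

Now we can set signal loss against the seven-day window. Even three divisions would cut the iron per cell only eightfold, and the total stays the same if the daughters remain nearby. Particles released by dying cells can persist in macrophages, as can any that escaped washing. That should not displace the signal from synovium, where we are supposing the cells settle, but it means darkness cannot count living cells.

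On day three, we should see distinct dark signal voids in the synovium around the joint cavity of cell-injected knees, looking larger than the deposits because of blooming. On day seven, they should still be visible in much the same places, possibly somewhat weaker. Medium controls should show arthritic swelling and normally dark bone and tendon, without comparable synovial voids. Histology with an independent donor-cell marker would tell us how much of the iron is still in the injected cells.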